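A marker is called specific when nothing else in the first survey had it. Move to another tissue, and cells that were never surveyed may have it too.

The surface-marker recipe for finding dendritic cells, the immune system's sentinels, works in mouse small intestine. In the colon it also admits unusual macrophages, so the sentinels appear more numerous than they are and acquire some borrowed behaviour.

Neuroscientists who collect astrocytes from young mouse forebrain with antibody-coated beads get many myelin-lineage cells as well, probably because some bear the antibody's target. RNA from these passengers can end up being described as astrocyte RNA.

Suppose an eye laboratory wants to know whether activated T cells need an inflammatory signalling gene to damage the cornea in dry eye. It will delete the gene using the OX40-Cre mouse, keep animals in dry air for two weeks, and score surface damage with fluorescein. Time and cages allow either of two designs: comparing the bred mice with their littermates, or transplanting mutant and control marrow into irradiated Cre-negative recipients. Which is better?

The first design trusts one gene to single out T cells in new territory, and will attribute to them whatever any other selected cell does. The driver serves as recipe or bead, and corneal epithelium is the possible passenger. Because fluorescein reports damage to that very layer, a change originating there could masquerade as T cell action.

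The transplant is the safer choice. OX40-Cre is known to recombine extensively in healthy epidermis and hair follicles, so in skin it knocks genes out of keratinocytes as well as T cells. The cornea may or may not follow suit. Reporter sections from healthy eyes, together with a deletion assay on sorted corneal epithelium, should settle that. Unless the allele proves intact there, use Cre-negative recipients, take control marrow from Cre-positive mice with the normal gene, and verify chimerism at eight to twelve weeks before drying the air.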